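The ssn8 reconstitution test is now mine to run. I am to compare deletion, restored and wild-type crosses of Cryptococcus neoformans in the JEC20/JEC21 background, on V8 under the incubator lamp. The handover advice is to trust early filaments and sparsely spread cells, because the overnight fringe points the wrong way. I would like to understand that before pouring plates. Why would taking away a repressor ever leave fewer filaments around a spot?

The pattern is clear, but its cause is unsettled. Deletion crosses begin filamenting some 8 hours before wild type and show less fringe by hour 18. Their mating response may start and finish sooner, or invasion of the agar and altered cell walls may leave less fringe to see.

I don't have to choose between those, since onset and interior scoring detect the extra filamentation either way. With only an overnight photograph, I would mistake the restored strain's fuller edge for rescue of a mating defect.

From each equal mixture, then, I'll make a spot and a dilute, tilted spread on a V8-coated slide. Unmixed parents get both too, so I can discount filaments that need no partner. I'll incubate at 26°C and look at 8–9, 18 and 44 hours, keeping interior photographs apart from edge scores.

Since results vary among labs, that pairing also checks our stocks. I expect the deletion to lead in onset and interiors while trailing at the fringe. In that case, I'll define rescue as a return to wild-type onset and interior filamentation.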